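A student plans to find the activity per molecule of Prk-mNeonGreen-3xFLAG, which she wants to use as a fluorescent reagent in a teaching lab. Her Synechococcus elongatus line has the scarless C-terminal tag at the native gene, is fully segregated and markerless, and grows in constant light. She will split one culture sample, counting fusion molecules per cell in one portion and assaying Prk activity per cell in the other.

**1. When would a count from this line need adjusting?**

It would need adjusting if it stood in for wild-type abundance. In S. elongatus under constant light, this tag leaves Prk at around half its usual level. Someone after the native number would divide by a measured tagged-to-wild-type ratio, or double the count as a loose first estimate while waiting for one.

**2. Does that apply to this student?**

No, it does not. Her activity and her count come from the same tagged sample, and the fusion itself is the enzyme she wants to describe. Because the line is fully segregated, no untagged Prk contributes to the assay. However much Prk a wild-type cell holds, that amount appears nowhere in her calculation.

**3. What should she calculate?**

She needs the ordinary quotient, which is product molecules formed per second per cell divided by fusion molecules per cell. Doubling the denominator would wrongly halve the answer. She should divide by the count as measured and report the result as activity per Prk fusion subunit.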